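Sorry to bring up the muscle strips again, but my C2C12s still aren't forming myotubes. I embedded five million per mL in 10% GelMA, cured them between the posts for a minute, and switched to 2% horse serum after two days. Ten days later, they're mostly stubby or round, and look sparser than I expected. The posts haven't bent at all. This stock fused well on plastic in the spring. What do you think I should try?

Most likely the gel is too dense. Well-cured 10% GelMA holds C2C12s in a mesh they struggle to remodel, so they can't elongate, meet or pull. I'd drop to 5% and raise the cells to 15 to 20 million per mL, since fusion needs contact. Try 15, 30, 45 and 60 second cures without cells, and use the shortest that stays on the posts overnight at 37°C.

The sparseness could also mean that cells died during casting, so run live/dead staining on spare strips on days one and three. Live but round cells point to the matrix. If viability is below about 70% on day one, reduce the curing stress and get the cells into medium sooner. With LAP, about 0.1% and 10 mW/cm² at 405 nm is a sensible start. Death mainly in the core means you need thinner strips, ideally under 1 mm.

The stock is less likely, but C2C12s lose their ability to fuse after overgrowth or long passaging. Plate some of the same harvest on plastic and switch it to horse serum near confluence. If there are no myotubes within five or six days, thaw an early vial, keep it below 70% confluence, and check whether your serum lot has changed.

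Next time, keep the strips in growth medium until the cells are elongating and touching, often three to five days, because low serum largely stops them filling the gaps. Then switch to 2% horse serum with 1% ITS, feeding every day or two. Stain for myosin heavy chain after a week, as stiff posts may not visibly bend even when fusion is good.

If the cells are alive but still won't spread, move to fibrin, which is the more forgiving material for post cultures. Use about 4 mg/mL fibrinogen with 20% Matrigel, set with thrombin, and add 1.5 mg/mL aminocaproic acid to the medium to limit breakdown. You should see it compact within a few days.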